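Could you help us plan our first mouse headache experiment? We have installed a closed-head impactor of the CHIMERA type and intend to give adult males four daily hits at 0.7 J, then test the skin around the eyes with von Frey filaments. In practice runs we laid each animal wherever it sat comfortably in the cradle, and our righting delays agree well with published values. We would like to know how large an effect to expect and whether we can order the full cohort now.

Hold the order until you know where the piston lands. On your schedule, hits over bregma should lower periorbital thresholds clearly, by something approaching a gram, while hits about 5 mm farther forward may leave them near sham. Both delay righting similarly. Your practice runs therefore show that you can cause loss of consciousness, but they cannot tell you which pain outcome to expect.

1. Standardize placement, which matters most. Use external landmarks to put bregma over the piston, ink the tip, and inspect the mark on the scalp.
2. Take your expected effect only from protocols that strike the same location. Agreement on joules and number of hits is insufficient.
3. Pilot a sham group and a bregma group. If your comfortable position turns out to be somewhere else, include it at the same energy. Measure thresholds blind, six days after the last hit.
4. Fit threshold = sham mean + site effect. Estimate the difference between sites directly, with a confidence interval, because one significant result and one nonsignificant result do not prove that the sites differ.
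5. Calculate the main cohort size from the effect and variability at the site you will use, allowing for the pilot's uncertainty.
6. Support the phenotype with grimace scoring around day five and Egr1 expression in the trigeminal ganglion around day seven. Brain Gfap, Aif1 and Cd68 cannot settle the matter, as glial expression can rise without detectable allodynia.
7. If a later batch rights slowly but has normal thresholds, recheck the contact point before changing energy or filaments. Keep a bregma group as your positive control.

The evidence for this site dependence is thin and confined to males at one behavioral time point. It defines no sharp boundary, and forward hits might still cause small changes, changes on other days, or spontaneous pain. Repeat the pilot if you change sex, energy or device.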